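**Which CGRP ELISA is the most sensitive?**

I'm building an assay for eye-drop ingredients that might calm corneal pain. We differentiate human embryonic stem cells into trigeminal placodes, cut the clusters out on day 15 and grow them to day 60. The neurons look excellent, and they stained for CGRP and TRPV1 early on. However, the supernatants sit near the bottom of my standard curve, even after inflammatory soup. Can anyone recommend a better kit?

**Best answer**

Before buying one, stain your day-60 neurons. If they show RUNX1 and RET without CGRP, they have become non-peptidergic. That is what tends to follow cutting placodes away from their flat neighbors, which probably supply a fate signal. Your early staining cannot exclude this, since both fates start out expressing CGRP and TRPV1.

Next time, skip the cutting. Around day 15, use Accutase to make a gentle single-cell suspension of everything in the dish. Put 200,000 cells/cm², counting all cell types, onto Matrigel. Feed with medium containing N2, B27 without vitamin A, BDNF (20 ng/mL), ascorbic acid (0.2 mM) and forskolin (2 µM), and wait until day 55 or later.

Rat astrocytes are no shortcut. They bring back CGRP and resting secretion in isolated placodes, but the soup response stays missing.

This approach rests on limited work with iPSCs, so verify it in your embryonic line. Using your present kit, compare 24-hour soup and vehicle samples at identical forskolin levels, and include four hours of 80 mM KCl as a positive control.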